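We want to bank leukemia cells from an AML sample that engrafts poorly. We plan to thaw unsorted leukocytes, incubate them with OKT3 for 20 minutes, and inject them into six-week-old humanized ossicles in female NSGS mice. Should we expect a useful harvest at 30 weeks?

You are treating unwanted cells briefly and then placing them straight into tissue. If a treatment only tags cells for the host to remove, those lodged outside the bloodstream may escape. That is the likely, though untested, explanation for a problem you could meet: the patient's T cells may expand in the ossicles and cause graft-versus-host disease, forcing a harvest before there is much leukemia to bank.

OKT3 that suffices intravenously can fail when weak, unsorted AML is injected locally. Use the tail vein, since cells colonize established ossicles about as well from there, even without irradiation. Give 1 µg OKT3 per million cells for 15–30 minutes, don't wash, and inject 0.4–1.0 million cells per mouse. Labs report mixed results, so check your own mice by staining blood monthly for human CD45, CD3 and CD33, and increase welfare checks if human T cells reach 1%.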